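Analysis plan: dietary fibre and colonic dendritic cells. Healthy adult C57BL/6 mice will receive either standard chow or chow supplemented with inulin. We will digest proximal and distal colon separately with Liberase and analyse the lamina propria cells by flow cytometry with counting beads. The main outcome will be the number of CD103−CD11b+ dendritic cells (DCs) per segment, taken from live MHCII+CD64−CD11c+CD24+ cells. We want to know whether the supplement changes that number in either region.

The outcome will be divided into three populations, because this gate contains macrophages as well as DCs. Beside conventional CD14− DCs sit CD14+CD26+ DCs and CD14+CD26− atypical macrophages, which lack CD64, F4/80 and CD88. The two CD14+ subsets together make up roughly 30% of the gate. Excluding CD64 alone would let a change in macrophages pass for a change in DCs, while excluding CD14 would discard real DCs.

1. We will stain CD14 and CD26 together, in separate channels, with a CD26 isotype control. CD14 will stay out of the dump channel.
2. From live MHCII+ cells, we will exclude those expressing Ly6C, CD64 or CD88.
3. We will gate CD11c+CD24+ cells and then CD103−CD11b+ cells. CD103+ DCs will be counted separately.
4. We will plot CD14 against CD26 and gate CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− atypical macrophages.
5. We will convert each population to an absolute count in every mouse. No fixed correction will be applied, since that would assume the same mixture on both diets.
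6. We will compare proximal with proximal and distal with distal. Both CD14+ subsets are abundant distally, and the atypical macrophages are abundant proximally too.

Before the main experiment, we will stain a few samples and inspect the CD64− gate ahead of any CD14 exclusion, using conventional macrophages to show that the CD14 stain works. To confirm the split, we will check that sorted CD14+CD26− cells are vacuolated and take up more apoptotic cells. Of the two CD14+ subsets, only the CD26+ cells should induce Th17 cells in OT-II cultures with peptide and TGFβ.

The diet comparison will report the two DC populations individually, with their sum as this gate's DC total. Atypical macrophages will be reported as a separate outcome.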